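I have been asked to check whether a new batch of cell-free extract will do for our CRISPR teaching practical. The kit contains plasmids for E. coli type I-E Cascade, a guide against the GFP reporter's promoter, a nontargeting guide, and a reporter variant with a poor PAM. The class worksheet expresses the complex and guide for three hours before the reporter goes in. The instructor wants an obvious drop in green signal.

That wait would worry me with a type III-A Csm complex, whose repression can vanish after pre-expression. There I would add all plasmids together and target early in the transcript. But this kit uses Cascade, which blocks transcription by staying bound to DNA and represses more strongly with a head start. I will follow the worksheet, including the poor-PAM reporter, since weak targets can also dim somewhat. With mix alone as the blank, I will calculate endpoint expression as (targeting − blank)/(nontargeting − blank).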